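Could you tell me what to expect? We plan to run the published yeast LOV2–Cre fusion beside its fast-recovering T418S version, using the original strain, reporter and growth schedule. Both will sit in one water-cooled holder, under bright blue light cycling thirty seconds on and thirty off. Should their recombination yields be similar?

Lamp heating can change yields, but your shared cooled holder takes care of that.

A mutation selected for one purpose may hit two, as when changing a bacterial small RNA breaks its pairing at both of two target sites. With LOV2 fusions, recovery mutations often damage the switch and raise dark activity, possibly by loosening the cage. Results differ between labs, so check any new combination of mutation and fusion.

For that to spoil your comparison, though, the substitution must be one that this fusion tolerates poorly. T418S remains a usable switch in exactly your construct. It deactivates only up to about twice as fast as the parent, far short of its acceleration in isolated LOV2, and lags when light is sparse. With the light on half the time, it catches up. Run the comparison as planned, and expect similar yields.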